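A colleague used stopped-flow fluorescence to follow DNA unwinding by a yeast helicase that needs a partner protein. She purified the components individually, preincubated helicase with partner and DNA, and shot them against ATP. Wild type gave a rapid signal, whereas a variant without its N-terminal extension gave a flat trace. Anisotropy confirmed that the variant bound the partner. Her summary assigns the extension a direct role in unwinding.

That conclusion could mistake an assembly defect for a mechanistic one. The partner may chaperone the newly made variant, and late addition can give binding without activity even when wild type recovers. She should co-express the variant itself with the partner, do likewise for wild type, and isolate unaggregated complexes. She should then compare both routes at equal helicase and saturating partner, normalizing to the corresponding wild type. Restored unwinding would show that the extension is unnecessary for the reaction, while continued failure would support her. Such rescue has scant documentation, but this checks it directly.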